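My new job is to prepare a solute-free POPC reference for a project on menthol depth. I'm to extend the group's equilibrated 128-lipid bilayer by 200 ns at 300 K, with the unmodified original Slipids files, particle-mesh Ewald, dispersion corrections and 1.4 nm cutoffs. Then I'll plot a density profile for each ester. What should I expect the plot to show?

Short cutoffs can inflate the area, but that happens around 1.0 nm, and mine are the recommended 1.4.

These profiles will serve as depth markers, and markers within a model can shift when the region beside them is retuned. Slipids has such a case. The 2020 headgroup and glycerol refit degrades upper sn-1 order and merges the ester depths while leaving the area alone, probably because the chains leave the backbone differently.

That requires the refitted parameters to be in the simulation, however. My files are the original release, unmodified, so they contain none of those changes.

I therefore expect two broad peaks in each leaflet, sharing much of their width, with the sn-1 mean slightly nearer the bilayer center. Area per lipid should be about 0.64 to 0.65 nm². I'll run the extension as specified, center each frame on the bilayer, and pass on the two profiles with their means and block-averaged errors.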